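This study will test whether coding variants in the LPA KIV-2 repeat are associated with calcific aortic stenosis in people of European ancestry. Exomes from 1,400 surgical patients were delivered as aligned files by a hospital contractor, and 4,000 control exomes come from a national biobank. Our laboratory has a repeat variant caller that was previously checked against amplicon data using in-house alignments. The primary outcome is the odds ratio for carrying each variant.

All case and control reads will be remapped to the whole genome with our validated aligner, version, options, and reference before any LPA reads are selected. We will start from raw reads or from complete alignment files, grouped by read name and converted to paired FASTQ. A source will be exempt only if its headers confirm an identical pipeline or a subset gives matching calls by both routes.

Running one caller on the delivered files would not make the groups comparable. Each supplier's alignment determines which reads fall in KIV-2 and which fall in similar kringles, and those decisions survive realignment to a single unit. Because supplier coincides with disease status, the resulting errors could pass for an association.

After remapping, we will extract within strict boundaries, retain multimapping reads, and exclude the KIV-2B first-exon region in predicted noncarriers. We will then realign to one unit and call fractions down to about 1%. Odds ratios will be estimated only after amplicon agreement has been assessed for each source and subtype.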